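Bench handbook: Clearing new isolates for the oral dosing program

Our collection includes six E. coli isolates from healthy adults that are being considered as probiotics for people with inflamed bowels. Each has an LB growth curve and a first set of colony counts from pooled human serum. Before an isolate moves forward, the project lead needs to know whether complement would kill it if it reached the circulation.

Test every isolate after growth in glucose minimal medium as well as LB, and base the decision on its highest survival. The medium alone can turn a strain that dies in serum into one that multiplies there, so LB results cannot clear it.

1. Prepare M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Leave out iron, yeast extract and casamino acids, and add only what a strain requires, so that the medium stays minimal.
2. Wash the starters to limit nutrient carryover, then dilute them 1:100 into each medium. Grow sensitive and resistant controls both ways too, since their behavior can also shift.
3. Incubate at 37°C for 16–24 hours, matching growth phase so that culture age does not confuse the comparison.
4. Wash twice in PBS and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium, which complement needs. Calibrate optical density for each strain and medium. Proceed promptly, because recovery in rich broth could undo the preparation.
5. Where feasible, and especially if the media disagree, include fresh feces from germ-free mice colonized with one isolate for five days. Suspend the feces, spin slowly to remove debris, and wash the bacteria. Never culture them first, as they may lose their gut-adapted state. Such cells tend to resemble M9 cultures in serum, but the evidence covers few strains and no competing microbiota.
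6. Combine one part cells with nine parts normal or heat-inactivated serum from one pool. Plate at zero, one and three hours to follow the time course.
7. Compute F = CFU(t)/CFU(0) without a cap, which would hide replication. Use log₁₀(F inactivated/F normal) to estimate complement's effect.
8. Repeat on separate days and record every condition. An F above one in normal serum flags a hazard, although it does not prove gut escape or disease.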